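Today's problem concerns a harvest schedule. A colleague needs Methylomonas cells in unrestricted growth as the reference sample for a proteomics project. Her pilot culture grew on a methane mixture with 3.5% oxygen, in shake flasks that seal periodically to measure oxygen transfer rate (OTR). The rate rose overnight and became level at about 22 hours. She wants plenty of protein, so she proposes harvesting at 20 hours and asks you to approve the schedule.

Her reference cells would probably already be oxygen limited. Harvesting just before the plateau works in air, where exponential growth usually ends abruptly. At a few percent oxygen, the curve can spend many hours bending over. One likely reason is that headspace oxygen falls appreciably, both while the flask is sealed and as respiration increases, which weakens the driving force for transfer.

So replot her pilot as ln(OTR) against time. Fit the early straight portion, find where the points begin falling consistently below it, and harvest comfortably before that. Express the target as an OTR, since lag times vary. If she needs more protein, pool more flasks. Filling them higher would bring limitation forward.

Before paying for proteomics, try a smaller fill, which should bend later and plateau higher. Vary nitrate to see whether it moves the bend, and confirm that oxygen consumed per methane has not started rising at harvest. We have too little evidence to prescribe a fixed number of hours, so her own curve must set the time.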